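Half-molar salt suits one family of antibodies against plant cell walls, but can leave two other families staining faintly, probably by weakening their grip on wall sugars. The wash buffer ends up making the target look scarce.

My other reading concerned an enzyme assay in which the product pushes a fluorescent dye out of a hollow host molecule. DMSO, there just to dissolve inhibitors, binds that host feebly. Yet so much is present that it evicts the dye before the enzyme starts.

Both times, an ingredient treated as scenery is concentrated enough to join the action.

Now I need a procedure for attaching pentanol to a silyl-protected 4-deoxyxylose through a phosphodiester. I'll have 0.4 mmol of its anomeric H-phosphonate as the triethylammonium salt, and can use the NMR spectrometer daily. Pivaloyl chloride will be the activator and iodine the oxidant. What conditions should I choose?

My most abundant ingredient will be the solvent, so even a slow reaction with it could win. Convention suggests pyridine. As DMSO replaces the dye, pyridine could replace the activated phosphorus group, and a poor yield would wrongly discredit the route. The resulting N-glycosyl pyridinium salt can be a major by-product with protected azidoarabinose, though my sugar is untested. I could dilute it, like the salt in a wash, but it would still be in large excess, so I prefer a substitute.

I'll try 0.1 mmol in 2 mL of hindered 2,6-lutidine, with five equivalents of pentanol and 4.5 of pivaloyl chloride, following ³¹P NMR for about a day. Oxidation will use iodine in 50:1 lutidine/water at 0 °C. Mass spectrometry of a small pyridine run should show whether my suspicion holds. Meanwhile I'll budget provisionally for 40% from lutidine.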